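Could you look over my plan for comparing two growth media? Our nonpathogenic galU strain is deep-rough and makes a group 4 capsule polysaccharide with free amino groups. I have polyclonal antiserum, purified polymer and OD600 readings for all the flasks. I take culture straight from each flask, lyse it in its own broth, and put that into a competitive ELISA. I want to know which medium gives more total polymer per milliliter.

Run the ELISA as planned. These strains can read falsely low when intact cells are washed and stained, probably because loose capsule leaves with the discarded liquid. That is when fixing with dilute formalin first helps. You assay cells and broth together, so detached polymer is still counted and fixation has nothing to rescue.

Prepare standards in each medium with matching lysis reagents, and include a polymer-negative lysate. Read sample dilutions within the standard curve's working range, multiply by the dilution factor, and compare concentrations across independent flasks.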